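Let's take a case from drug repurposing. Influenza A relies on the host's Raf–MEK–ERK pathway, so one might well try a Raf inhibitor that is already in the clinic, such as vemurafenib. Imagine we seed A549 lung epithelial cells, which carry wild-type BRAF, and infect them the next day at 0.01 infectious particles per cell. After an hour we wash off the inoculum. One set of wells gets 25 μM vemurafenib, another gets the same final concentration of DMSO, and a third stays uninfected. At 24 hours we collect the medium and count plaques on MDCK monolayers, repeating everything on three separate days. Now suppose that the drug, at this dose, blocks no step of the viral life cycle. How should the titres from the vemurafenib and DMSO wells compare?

I picture myself as an A549 cell just after the wash. About one in a hundred of us is infected, and vemurafenib enters within minutes. I have wild-type BRAF and mutant KRAS, so drug-bound Raf can activate its dimer partner, and my ERK activity probably rises. Could that make me produce more virus? ERK assists the export of viral ribonucleoproteins, but KRAS and the infection already stimulate it. A large gain would require ERK to remain limiting despite both, so I expect a small one at most.

Over the next several hours, the first progeny reach me, assuming the medium supports haemagglutinin cleavage. Am I still a healthy host? At 25 μM, the drug may slow my division, but I normally double only about once a day. Even complete arrest would leave roughly half as many cells, and most of us were uninfected to begin with. A tenfold loss would take substantial death or metabolic failure, which seems unlikely within a day. The uninfected wells cannot check this unless some also receive drug.

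Finally, I follow a released virion onto the MDCK cells. Some drug comes along, but serial dilution should take it to nanomolar levels, too little to disturb plaque formation.

I therefore expect similar titres in the vemurafenib and DMSO wells, within roughly twofold. Slower growth could nudge them down and extra ERK activity could nudge them up, but neither should produce the tenfold or greater drop expected of a convincing antiviral.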